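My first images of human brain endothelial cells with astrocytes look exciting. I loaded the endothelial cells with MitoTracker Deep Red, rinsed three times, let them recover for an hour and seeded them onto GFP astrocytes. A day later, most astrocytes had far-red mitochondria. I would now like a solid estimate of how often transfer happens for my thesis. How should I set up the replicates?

MitoTracker keeps diffusing out of donors after they are rinsed, and astrocyte mitochondria readily take it up. With only an hour's recovery, much of your signal could be dye alone, so set those images aside and build a full day's wait into each replicate.

Stain the endothelial monolayer at 100 nM for 20 minutes at 37°C. Rinse with PBS, change the medium five times, and then leave the cells undisturbed in dye-free medium for 24 hours. Only then should you rinse and detach them, wash them twice by centrifugation and add them to an equal number of astrocytes.

Alongside each replicate, let some harvested donors condition medium for the length of your assay. Filter it and put it on fresh astrocytes. Their percentage positive, less that obtained using unstained donors, should be close to zero, with no median shift. This check matters because the timing has only limited microscopy evidence behind it.

For the thesis, also show distinct organelles moving inside astrocytes and repeat the key experiment with a genetically encoded mitochondrial label, since contacts may pass dye too.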